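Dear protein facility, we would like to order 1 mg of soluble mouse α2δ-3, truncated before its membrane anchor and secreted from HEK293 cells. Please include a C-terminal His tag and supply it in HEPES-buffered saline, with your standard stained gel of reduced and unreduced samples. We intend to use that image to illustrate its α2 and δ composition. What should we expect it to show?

Thank you for the order. Your figure would ask band positions to show whether a peptide bond has been broken. They can't do so reliably, because opening disulphides may change how a protein migrates whether or not anything detaches.

Ordinarily a single chain slows after reduction, so a faster band looks persuasive. However, the corresponding soluble human α2δ-1 from HEK293 cells goes from about 200 to 180 kDa while mostly uncleaved. As the cause is unknown, we can't predict whether mouse α2δ-3 will follow it. You may well see a drop, but labelling the lower band "α2" could misidentify a chain that still includes δ.

We'll report both apparent sizes, noting that neither the direction nor the extent of any shift establishes processing. For your figure, we suggest adding two tests. An anti-His blot on a gradient gel should show whether the C-terminus stays in the reduced main band or appears as a small product. We would also treat an aliquot with 10 mM DTT overnight at 4 °C, desalt it, and run linear MALDI-TOF beside untreated protein. Retained tag and unchanged mass would indicate mainly one chain, while loss of the tag and of δ's expected mass would indicate two. Should they disagree, we'll repeat the reduction with denaturant before you label the bands.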